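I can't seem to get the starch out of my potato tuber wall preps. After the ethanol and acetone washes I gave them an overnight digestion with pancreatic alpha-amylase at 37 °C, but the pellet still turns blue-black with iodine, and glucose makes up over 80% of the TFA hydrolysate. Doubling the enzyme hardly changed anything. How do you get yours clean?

Your starch almost certainly needs gelatinising first. Native potato granules are very resistant to pancreatic amylase, so extra enzyme achieves little until heat has disrupted them. You can rescue the pellets you already have:

- Suspend them at about 10 mg/ml in 20 mM MOPS or Tris-maleate, pH 6.9, with 10 mM NaCl and 1 mM calcium chloride. Heat in a boiling bath for 5 to 10 minutes, mixing well.
- Cool to 37 to 40 °C and promptly add amylase at about 2 U per mg of material. Don't chill the paste, because amylose retrogrades into a resistant form.
- Digest for two hours, add fresh enzyme and continue for another two. Include 0.02% sodium azide if you go overnight.
- Add four volumes of ethanol, chill for an hour and spin, which recovers pectin solubilised by the heating.
- Wash three or four times with 70% ethanol to remove the released sugars, then with acetone, and dry.

Before adding ethanol, stain a drop with iodine under the microscope. Dark material inside intact cells means you need finer grinding, so ball mill and repeat. Free granules mean the heating was insufficient. If a dispersed paste stays blue, test your enzyme on boiled soluble starch, which should stop staining within minutes.

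If iodine is negative but glucose remains high, branched dextrins are probably precipitating with the walls. Follow the amylase with pullulanase or high-purity amyloglucosidase at about pH 5 and 40 °C, then wash again.

Thermostable Bacillus amylase at 85 °C for 30 minutes is a good alternative for large batches, since it digests the starch as it swells. For stubborn residues, fall back on 90% DMSO overnight, accepting some hemicellulose loss. Keep all hot steps short and avoid alkaline pH, which degrades pectin.

Expect the pellet to shrink dramatically. In clean potato walls, galactose should dominate the TFA hydrolysate, with glucose around 10 to 15% or less.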